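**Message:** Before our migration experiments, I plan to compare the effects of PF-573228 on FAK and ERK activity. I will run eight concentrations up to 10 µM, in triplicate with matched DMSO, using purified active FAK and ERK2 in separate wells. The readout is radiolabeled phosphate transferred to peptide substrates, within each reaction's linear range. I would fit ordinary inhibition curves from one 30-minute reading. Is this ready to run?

**Reply:** Substrate depletion often spoils endpoint assays, but staying in the linear range covers that.

A single reading with an expected direction can be risky when the target belongs to a network, because the other components may respond and reverse the apparent effect. In Caco-2 cells, this drug can lift phospho-ERK above baseline at both 1 and 24 hours while reducing FAK phosphorylation and migration. The cause is unsettled and other lines give mixed results, so work in cells calls for your own early and late blots.

However, raising ERK phosphorylation through feedback or another drug target requires the surrounding signaling machinery. Each of your wells holds one purified kinase, with no MEK, phosphatases or gene expression. You are measuring direct action on that enzyme, so take the 30-minute reading and fit the curves as planned.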